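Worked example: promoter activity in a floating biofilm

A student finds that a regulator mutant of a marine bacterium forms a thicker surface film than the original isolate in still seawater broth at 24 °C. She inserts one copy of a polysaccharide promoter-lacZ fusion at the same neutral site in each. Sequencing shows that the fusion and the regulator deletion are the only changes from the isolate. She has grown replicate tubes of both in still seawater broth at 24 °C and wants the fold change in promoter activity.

Begin by turning each entire culture into an even suspension, because the biomass reading is the main source of error here. Cells hidden in clumps lower the measured OD600 and make the stickier strain seem more active.

The strains themselves need no further work. Extra construction is called for when a polysaccharide gene has been deleted to ease handling, since that deletion can interact with the regulator mutation even if both strains carry it. This student's strains retain all the isolate's matrix genes, and they grew under the conditions that produce the phenotype. The ordinary two-strain comparison is therefore the right one.

1. Collect the film and the liquid from each tube together, and disperse them by the same procedure for both strains.
2. Read OD600 on that suspension, diluting into the linear range and correcting for the dilution. If flakes persist, reserve a sample for total protein.
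3. Add a measured volume to Z buffer, permeabilise the cells, and bring the tubes to the assay temperature.
4. Add ONPG and start timing. When a pale yellow colour develops, stop with sodium carbonate and record the minutes elapsed.
5. Read OD420 and OD550 against a reagent blank. The second reading corrects for scattering by debris.
6. Calculate Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600), where mL is the volume of suspension assayed.
7. Treating each independent culture as one replicate, subtract the wild type's mean log activity from the mutant's. Exponentiate this difference and its confidence limits to obtain the fold change and its interval.
8. Report the absolute difference in Miller units too, and confirm that any protein-normalised values agree.

A ratio clearly above one indicates that the regulator lowers promoter activity, directly or indirectly. A ratio tightly bounded near one means that the thicker film needs another explanation.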